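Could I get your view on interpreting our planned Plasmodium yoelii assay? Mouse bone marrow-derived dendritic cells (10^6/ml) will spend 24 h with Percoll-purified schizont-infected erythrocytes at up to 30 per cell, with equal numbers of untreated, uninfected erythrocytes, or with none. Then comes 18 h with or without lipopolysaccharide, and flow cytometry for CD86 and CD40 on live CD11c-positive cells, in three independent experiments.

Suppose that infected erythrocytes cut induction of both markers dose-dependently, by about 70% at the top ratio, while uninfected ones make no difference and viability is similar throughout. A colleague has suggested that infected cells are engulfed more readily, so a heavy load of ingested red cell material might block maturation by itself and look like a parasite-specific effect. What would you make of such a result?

Your colleague is right that equal numbers added doesn't mean equal numbers engulfed. Healthy erythrocytes are taken up poorly, and a load effect would also rise with dose, so neither your control nor the titration formally excludes it.

However, bulk alone would have to remove about 70% of the induction of two markers in cells that remain viable. Immature dendritic cells are specialised to ingest particles and cells and then mature, and a full phagosomal compartment does not ordinarily prevent them from responding to lipopolysaccharide. Where ingested material is strongly suppressive, that usually reflects its composition or the receptors it engages. Here, haemozoin, parasite products and altered erythrocyte membranes are all consequences of infection, so they would be mechanisms of your effect. Simple overloading seems unlikely to explain a reduction this large.

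I would read the result as showing that P. yoelii-infected erythrocytes dose-dependently inhibit lipopolysaccharide-induced CD86 and CD40 upregulation in these cultures. It wouldn't identify the responsible component or show that uptake is required. If you later want to claim a dedicated parasite inhibitor, uptake-matched aged erythrocytes or a transwell comparison would help, but the present conclusion stands without them.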